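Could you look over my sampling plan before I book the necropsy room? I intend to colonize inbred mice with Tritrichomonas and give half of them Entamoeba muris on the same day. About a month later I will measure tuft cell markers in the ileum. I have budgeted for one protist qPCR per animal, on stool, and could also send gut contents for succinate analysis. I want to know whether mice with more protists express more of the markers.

Ileal tuft transcripts follow the amount of Tritrichomonas in the cecum and show no clear relationship with the amount in stool. In C57BL/6J mice a month after simultaneous infection, E. muris lowers both cecal copies and transcripts, yet fecal copies do not fall. Expect that your mice may behave similarly, and sample so that you can check.

1. At necropsy, take cecal contents, a pellet and distal ileum from every animal.
2. Spend your one qPCR on the cecal sample. Extract a consistent mass, run the 18S assay against an amplicon standard curve and report copies. Freeze the pellets for a paired comparison when funds allow.
3. Plot each marker against that mouse's cecal copies, then fit expression against burden, group and sex. See whether the groups share a line or separate at similar burdens.

Succinate in the cecum cannot replace this measurement, as it follows burden weakly and remains high when the response drops. Ileal contents are also a poor choice, often failing to amplify in naturally colonized animals. Drop the succinate analysis and move your qPCR budget to cecal contents.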